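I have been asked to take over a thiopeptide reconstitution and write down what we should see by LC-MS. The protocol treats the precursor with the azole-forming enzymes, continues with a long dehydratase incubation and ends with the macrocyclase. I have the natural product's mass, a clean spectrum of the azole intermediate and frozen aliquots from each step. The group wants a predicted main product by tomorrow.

I cannot just copy the natural mass, because nothing closes the ring while the dehydratase works. Correct azoles need not protect the remaining serines. I will count them all, subtract 18.011 Da each, consider threonines and check the linear aliquot. Subtracting the leader amide and another water gives my prediction.

For lactazole, this schedule means five dehydrations and a product 18 Da light, whereas adding the last two enzymes together leaves it 18 Da heavy. My pathway may differ, so I will search all three masses and compare both schedules with everything added at once.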